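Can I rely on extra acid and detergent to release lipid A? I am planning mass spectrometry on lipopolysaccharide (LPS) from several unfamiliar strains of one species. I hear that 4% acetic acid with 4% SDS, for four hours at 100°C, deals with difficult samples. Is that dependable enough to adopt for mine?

Most people start with 1% of each for an hour, which can leave one strain uncleaved while its relatives cleave. Your recipe works for resistant Burkholderia pseudomallei LPS, though your species may need something different.

Test the standard hour first, comparing equal treated and untreated loads on a silver-stained gel. Where intact LPS persists, try 2%, then 4%, of both, sampling hourly for four hours. After escalating, cross-check spectra against a separate preparation hydrolyzed in 1 M acetic acid, and test an easily cleaved strain for acid damage. Adopt each strain's gentlest successful treatment.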